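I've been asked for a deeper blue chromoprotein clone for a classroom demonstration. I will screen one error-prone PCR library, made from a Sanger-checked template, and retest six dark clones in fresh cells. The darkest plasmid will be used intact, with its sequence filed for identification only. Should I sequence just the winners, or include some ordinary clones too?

All six will descend from one preparation, so their agreement could be a single accident inherited six times. A scarce template variant can dominate a library before screening and appear in every winner while contributing nothing. Unselected clones would expose that.

But this misleads only when recurrence is used to credit a mutation, and I am crediting none. I am choosing a whole plasmid by its measured colour. It may well carry a passenger, and it will be the darkest of the six either way.

I'll sequence just the winners. I will compare their colour side by side with the parent, stock the best, and file its complete sequence.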